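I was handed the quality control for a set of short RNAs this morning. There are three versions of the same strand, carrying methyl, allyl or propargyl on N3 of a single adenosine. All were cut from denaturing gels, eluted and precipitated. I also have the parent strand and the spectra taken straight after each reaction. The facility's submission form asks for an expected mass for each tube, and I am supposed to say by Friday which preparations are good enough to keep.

Ordinarily I would add the alkyl group to the parent mass and reject anything that missed, but that assumes the purine survives purification. With N3 substituted, water can open the six-membered ring, adding 18.01 Da. I cannot stop there either, because the formamide then sheds 27.99 Da to become an aminoimidazole.

This matters most for the propargyl tube, where conversion should be practically complete. I will write parent +28.03 on the form. Entering +38.02 would put me 10 Da high, and +56.03 would put me 28 Da high. If its earlier spectrum shows +38 and the new one shows +28, that supports the assignment.

The other two only go partway. I will list +14.02, +32.03 and +4.03 for methyl, and +40.03, +58.04 and +30.05 for allyl, and I will not mistake those mixtures for failed alkylation.

Since the mechanism rests on indirect evidence, I want a functional check too. The propargyl strand should still click to biotin azide and shift on a gel. If I need a digest, I will search for m/z 296.13, as absorbance at 260 nm could easily miss it.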